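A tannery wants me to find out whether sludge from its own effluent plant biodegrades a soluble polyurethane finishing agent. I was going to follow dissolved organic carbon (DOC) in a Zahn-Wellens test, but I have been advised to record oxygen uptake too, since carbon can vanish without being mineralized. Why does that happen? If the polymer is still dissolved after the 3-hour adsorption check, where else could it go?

DOC falls whenever carbon leaves solution, and my 3-hour sample says nothing about the following four weeks. Where the carbon goes is unsettled. Breakdown products might stick to sludge or glass, precipitate, or enter cells with little oxidation.

The gap itself is real. In urban sludge, a soluble sulfonated polyester can clear the early check and exceed 70% removal with only about a third biodegraded. That is established for one polyester, so for a polyurethane in tannery sludge I should assume neither a gap nor agreement.

I don't need the explanation to choose the test, because all three routes leave oxygen uptake low. I'll measure uptake and DOC in the same set of sealed pressure-sensor bottles with NaOH traps, allowing enough oxygen for both polymer and sludge. After 28 days, I'll subtract blank uptake and divide by the dose's measured chemical oxygen demand.

At 60% or more, I'll give the tannery a pass. Below that, once I've confirmed oxygen was sufficient, I'll report the excess DOC loss as removal without demonstrated mineralization.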